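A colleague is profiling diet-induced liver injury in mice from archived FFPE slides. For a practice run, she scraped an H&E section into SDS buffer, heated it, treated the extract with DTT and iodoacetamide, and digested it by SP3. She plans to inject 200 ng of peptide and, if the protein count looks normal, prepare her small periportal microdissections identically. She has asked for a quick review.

The protein count cannot validate this preparation. Reducing and alkylating an H&E extract may sacrifice up to about 80% of the peptides, yet 200 ng of what remains can identify a normal number of proteins. She might discover the shortage only when a microdissected sample fails to supply one injection.

She should reverse the order. After extraction without DTT or iodoacetamide, she should add 200 µg of beads per microdissected sample and bind at about 70% acetonitrile. Two washes in 70% ethanol and one in acetonitrile come next. Reduction, alkylation and digestion then follow in 50 mM ammonium bicarbonate. Washing early probably works by removing eosin before it can react with iodoacetamide, although that is unproven. Extra washes after alkylation are no dependable substitute.

The effect is known from human brain, so its size in mouse liver needs checking. She should prepare equal amounts of stained and unstained liver from several mice in each order and quantify the peptides by fluorescence. Stained yield divided by unstained yield should be near one when washing comes first.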